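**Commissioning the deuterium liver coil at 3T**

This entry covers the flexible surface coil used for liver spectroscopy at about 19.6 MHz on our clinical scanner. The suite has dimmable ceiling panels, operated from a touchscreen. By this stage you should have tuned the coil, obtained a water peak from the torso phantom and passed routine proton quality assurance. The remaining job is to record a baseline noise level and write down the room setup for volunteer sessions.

Record the baseline with the magnet room lighting isolated at its circuit breaker. The touchscreen may leave the lighting drivers powered and emitting at a frequency that proton checks do not cover.

1. Have facilities staff label the breaker, which may be in the technical room, and approve its use. Confirm that oxygen monitoring, ventilation, the intercom and emergency lighting stay available, since circuits can be shared.
2. Load the phantom, shut the RF door and fix gain and bandwidth, so that only the lighting changes.
3. Without transmitting, record noise with panels lit, touchscreen off and breaker off. The first two can match while both contain interference.
4. Repeat the cycle to exclude drift, and inspect the spectra for narrow peaks.
5. Divide each noise standard deviation by the breaker-off value. This ratio, R, gives the cost: that state keeps 1/R of the SNR.
6. Unless touchscreen-off proves equally quiet, keep the breaker off for calibration and acquisition. Warn volunteers, make sure you can monitor them, and restore power before bringing them out.

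The practice rests on one 7T site, so let our own measurements decide.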